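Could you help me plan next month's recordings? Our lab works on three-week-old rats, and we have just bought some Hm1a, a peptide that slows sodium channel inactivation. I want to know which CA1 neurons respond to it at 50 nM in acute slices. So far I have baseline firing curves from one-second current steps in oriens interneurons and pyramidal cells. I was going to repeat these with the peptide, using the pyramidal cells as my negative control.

Make synaptically evoked spiking your main measurement. Step firing rates can stay flat in responsive cells, probably because somatic current bypasses dendritic amplification.

Leave out synaptic blockers, stimulate the Schaffer collaterals, and find the intensity at which each cell fires on four to six of ten shocks at 1 Hz. Add Hm1a, keep that intensity, and measure the change in spike probability.

Use time-matched vehicle as your negative control, since pyramidal cells are likely to respond along with the interneurons. That expectation comes from juvenile mice, so confirm it in your rats.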